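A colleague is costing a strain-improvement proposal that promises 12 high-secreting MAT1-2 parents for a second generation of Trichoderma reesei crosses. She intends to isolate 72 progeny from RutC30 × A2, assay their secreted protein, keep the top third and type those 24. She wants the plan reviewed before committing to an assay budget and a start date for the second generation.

The natural calculation is hers: half of 24 is 12, and MAT1-2's reputation for being favoured in high producers seems to offer a bonus. However, MAT1-2 forms only about a quarter of all progeny from these parents, even with exhaustive picking. Selection for secretion raises that share but leaves it below half in the top third. She should expect fewer than 12 parents, which would delay the second generation.

The costing should start from the whole-population frequency. Using one quarter for the selected group is cautious, since enrichment can then work in her favour. Twelve divided by 0.25 is 48 top-ranked strains, and about 70 gives 95% assurance at that rate. Because she retains one isolate in three, she needs about 210 viable progeny.

Every germinating ascospore on the chosen plates should be taken, and typing should precede the assays, so that she can confirm the baseline and add isolates early. I recommend funding 210 isolations, typings and assays, and setting the start date around that workload.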